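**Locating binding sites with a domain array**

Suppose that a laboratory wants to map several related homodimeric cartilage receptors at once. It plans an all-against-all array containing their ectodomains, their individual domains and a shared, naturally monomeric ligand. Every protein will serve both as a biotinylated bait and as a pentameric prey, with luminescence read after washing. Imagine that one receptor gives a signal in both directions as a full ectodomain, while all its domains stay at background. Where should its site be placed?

The array alone cannot place it. Reciprocal negatives look like strong evidence for a composite site, but a domain from a homodimeric receptor can fail both ways in a washed pentamer assay while retaining essentially full affinity when immobilised for surface plasmon resonance (SPR). The negative fragments should therefore go on a chip before anyone builds dimers or proposes a multi-domain surface.

Capture about 150 response units of biotinylated tag on a streptavidin reference surface. Load the domains and the full ectodomain in separate cells, multiplying the reference level by the ratio of construct mass to tag mass. Inject freshly gel-filtered monomeric ligand at concentrations (C) from one tenth to ten times the intact dissociation constant (KD). Fit the reference-subtracted plateaus to R = Rmax × C / (KD + C), where Rmax is the saturating response.

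A laboratory without SPR should record "binding not detected in the plate assay" and retain the domains as candidates. With SPR, it should assign the site to the smallest fragment whose affinity approaches that of the ectodomain.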